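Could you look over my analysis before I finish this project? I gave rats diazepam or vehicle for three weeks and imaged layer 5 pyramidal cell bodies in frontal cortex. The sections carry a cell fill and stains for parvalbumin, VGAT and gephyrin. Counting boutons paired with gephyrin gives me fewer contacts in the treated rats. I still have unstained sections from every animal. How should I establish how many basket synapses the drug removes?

Your count depends on gephyrin, which the drug might reduce without removing synapses. In mouse cortex, around a fifth to a third of somatic inhibitory synapses already lack detectable gephyrin, especially smaller ones. Restain with GABA-A receptor α1 included. Select parvalbumin/VGAT boutons without viewing gephyrin, then accept those with receptor between bouton and soma, using shifted channels to set distance limits. Report appositions, confirmed synapses and gephyrin-positive fractions separately per cell and rat. Findings vary between labs, and receptors may change too, so check negative contacts from both groups by serial electron microscopy.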